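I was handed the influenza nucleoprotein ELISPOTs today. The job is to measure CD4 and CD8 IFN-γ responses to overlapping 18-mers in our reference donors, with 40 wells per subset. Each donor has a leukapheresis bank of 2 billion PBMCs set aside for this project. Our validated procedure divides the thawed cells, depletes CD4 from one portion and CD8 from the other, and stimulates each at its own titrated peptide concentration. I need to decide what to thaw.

Two billion cells per donor means that supply places no limit on this experiment. At 500,000 starting PBMCs per well, each arm takes 20 million, so the whole run uses 2% of a bank.

If I had only a small tube of blood, I would object to throwing away the captured cells. I would then do a single anti-CD8 selection, plate the CD8 cells on their beads, and use the unbound cells for CD4 responses, halving the requirement. That saves material while giving about the same counts. Here I would be validating a new procedure to save cells that we can easily spare.

A common dose for both subsets would also worry me, since CD8 cells want roughly tenfold more 18-mer than CD4 cells do, but our concentrations are already set separately.

I will follow the procedure as written. I will thaw enough to recover a little over 40 million viable cells, divide and deplete them, check purity, and plate at the established doses with controls. Then I will subtract background and report against starting cell numbers.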